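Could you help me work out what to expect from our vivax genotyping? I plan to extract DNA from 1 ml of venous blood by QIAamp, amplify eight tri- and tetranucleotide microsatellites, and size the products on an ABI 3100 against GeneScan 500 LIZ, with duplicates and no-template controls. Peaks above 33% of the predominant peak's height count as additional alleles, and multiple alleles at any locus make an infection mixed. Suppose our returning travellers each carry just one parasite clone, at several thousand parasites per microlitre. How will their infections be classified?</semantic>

Blood-stage Plasmodium vivax is haploid, so one clone should give one allele at each single-copy locus. Because one extra peak at any of eight loci makes an infection mixed, the question is whether an artefact could exceed 33% of the main peak.

Polymerase slippage produces stutter, usually one repeat shorter than the true allele, and it would recur in duplicates. For tri- and tetranucleotide repeats, however, it is typically around 5 to 15% as a rough estimate, somewhat more for long alleles. It would generally have to double or more to be counted. Several thousand parasites per microlitre also provides ample template, making it unlikely that an early slippage event will dominate a reaction.

Abundant product could saturate the detector, clipping the main peak and inflating the relative height of stutter, while incomplete adenylation could split a peak. Both are recognisable in ordinary trace review: off-scale products need dilution, and a one-base shoulder does not fit the repeat spacing.

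The infections should therefore be classified as single-clone, with one scored allele per locus and small stutter peaks below the threshold. False mixed calls should be uncommon.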